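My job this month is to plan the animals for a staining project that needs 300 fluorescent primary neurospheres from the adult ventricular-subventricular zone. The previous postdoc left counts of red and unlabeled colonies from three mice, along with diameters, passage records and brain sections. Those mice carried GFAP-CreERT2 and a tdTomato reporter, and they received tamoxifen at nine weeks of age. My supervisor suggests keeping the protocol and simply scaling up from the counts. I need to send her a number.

Before multiplying anything, I want to be sure that the label can reach the cells that found spheres. Scaling fails when a Cre plasmid is electroporated from the adult lateral ventricle, because it mostly enters the ependymal layer, even with a GFAP promoter. Those cells give only temporary clusters of 5-10 cells. Our mice carry the driver in their genome and were induced with tamoxifen, so labeling does not depend on plasmid uptake at the ventricular surface. This approach does mark the sphere-forming lineage, and I can proceed as my supervisor suggests.

1. I will apply the protocol's size threshold to red and unlabeled colonies alike, keeping smaller clusters out of the totals.

2. I will read the passage records to confirm that red spheres produced new spheres, which is the routine check on self-renewal.

3. For each mouse, I will calculate p as full-sized red spheres divided by all full-sized spheres. If only part of the cell suspension was plated, I will scale the total to the whole preparation to obtain spheres per mouse.

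4. I will calculate mice needed as 300 divided by (p × spheres per mouse), using the average labeled yield across animals and rounding up.

5. Three animals give only a rough idea of variation, so I will repeat the calculation with the lowest-yielding mouse and use that to choose a margin. I will also allow for spheres lost during staining.

6. I will keep the age, tamoxifen schedule, chase, dissection and plating density unchanged, so that the existing counts remain a fair guide.

In the methods, I will describe these spheres as derived from GFAP-expressing cells or their progeny, since the driver also recombines in deeper astrocytes. That does not affect the arithmetic. My supervisor will get the estimate and its margin, with a recommendation to keep the current protocol.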